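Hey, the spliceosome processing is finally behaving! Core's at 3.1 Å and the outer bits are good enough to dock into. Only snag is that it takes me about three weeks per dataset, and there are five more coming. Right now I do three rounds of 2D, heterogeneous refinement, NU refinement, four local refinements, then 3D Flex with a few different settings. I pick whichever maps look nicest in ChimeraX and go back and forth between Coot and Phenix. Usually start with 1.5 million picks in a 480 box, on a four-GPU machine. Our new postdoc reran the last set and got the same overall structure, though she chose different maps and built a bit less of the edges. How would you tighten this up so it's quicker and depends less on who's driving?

I'd turn your best run into a fixed cryoSPARC workflow. Bin to 128 pixels, do one 2D round, then heterogeneous refinement against existing maps plus junk classes. Re-extract only the keepers for NU refinement, then run the four local refinements with saved masks, one per GPU. Run 3D Flex once, only if edges stay blurred or motion is the question.

Your postdoc reproduced the structure, so standardize the judgment calls. Choose maps by local resolution under identical masks and sharpening. For Flex, also check the unmasked half-map FSC, since tight masks can hide overfitted noise. High-resolution correlation absent from the conventional refinement may mean overfitting. If you see it, use Flex only for mobile regions, filtered well short of the affected resolutions, and refine the full model against conventional maps. Agree to build side chains at better than about 3.5 Å, backbone to 4.5 Å, and dock rigid bodies beyond that.

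Start from your current model, aiming for two Coot/Phenix rounds. Have her test the recipe on the last dataset, and keep one 3D classification per set so new states aren't missed.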